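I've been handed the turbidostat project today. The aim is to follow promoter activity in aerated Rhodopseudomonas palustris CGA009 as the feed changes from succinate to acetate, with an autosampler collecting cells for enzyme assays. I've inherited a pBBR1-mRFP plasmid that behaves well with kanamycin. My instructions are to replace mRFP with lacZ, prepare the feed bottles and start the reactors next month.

Changing the cargo means I can't trust the old plasmid's record. With lacZ, kanamycin can let this strain grow while most cells lack the plasmid, and I could mistake that loss for regulation.

I'll start with a gentamicin marker and 300 µg/mL. In both feeds, I'll time wild-type arrest, then allow ten days for survivors on antibiotic-free plates. Above all, I'll run qPCR on the real lacZ strain and divide marker copies by chromosomal dxs copies. Anything under one fails. I haven't established maintenance in continuous culture, so I'll sample throughout a pilot run.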